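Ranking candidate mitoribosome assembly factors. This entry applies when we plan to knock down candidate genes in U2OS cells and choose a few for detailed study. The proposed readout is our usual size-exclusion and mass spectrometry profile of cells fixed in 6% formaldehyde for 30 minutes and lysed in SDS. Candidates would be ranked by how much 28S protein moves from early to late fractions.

1. Replace the fixed SDS preparation with native extraction and native size-exclusion chromatography. Our usual treatment preserves many U2OS complexes, but it yields 28S proteins only as monomers. Controls would already look fully disassembled, leaving no early signal for a knockdown to reduce.

2. Run control cells first, and mark the fractions where the 28S proteins peak together. The native subunit resolves well, and its observed position defines the scoring window.

3. Process every knockdown alongside a control, keeping the extracts cold. Differences in handling could otherwise resemble assembly defects.

4. For each 28S protein, divide the signal in the window by its total signal, then take the median across proteins. Record the totals too, so that loss of protein can be distinguished from redistribution.

5. Keep fixed SDS profiles out of the ranking, even if their tubulin and GAPDH controls pass. Those markers do not report on 28S survival, and monomers in such profiles do not demonstrate failed assembly.

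6. Advance the candidates that most reproducibly lower the native score relative to the control.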